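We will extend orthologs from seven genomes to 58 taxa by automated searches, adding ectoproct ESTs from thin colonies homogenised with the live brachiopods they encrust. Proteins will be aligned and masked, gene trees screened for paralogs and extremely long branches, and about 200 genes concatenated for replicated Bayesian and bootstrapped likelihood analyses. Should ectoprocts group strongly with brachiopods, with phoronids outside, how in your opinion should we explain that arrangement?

Let's start with what is in the tube. We are treating the ectoproct library as one animal, but thin colonies were ground up with live brachiopods. The hosts could easily supply as much RNA as the colonies, or more. So this library differs from the others by containing transcripts from the very group we are comparing it with.

Now we follow those transcripts through the pipeline. An automated search takes a good match to each ortholog, and a brachiopod transcript qualifies perfectly well. Where the shallow ESTs missed the ectoproct copy, it may be the only candidate. Our paralog screen passes it because it is a true ortholog, and our branch screen passes it because it sits on an ordinary or short branch beside the other brachiopods. The concatenated ectoproct becomes a chimera.

Would that error average out over 200 genes? It would if the wrong sequences pointed in random directions, but they all point towards brachiopods. Deep branches among these phyla are short, whereas each host gene carries the changes accumulated along the whole brachiopod stem. Even a modest minority of host genes could therefore dominate, and here we could have far more than that. Both inference methods read the same matrix, so they would agree with high support.

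We should explain the arrangement as most likely an artefact of host contamination, with phoronids displaced because brachiopod sequence is being joined to brachiopod sequence. It gives us no sound evidence about the true sister group. To confirm this, we can compare the ESTs with the host's nucleotide sequences, look for host ribosomal and mitochondrial reads, and find gene trees in which the supposed ectoproct nests within brachiopods. Then we should rebuild the matrix using colonies from inert surfaces, or isolated larvae, and believe the grouping only if it survives.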